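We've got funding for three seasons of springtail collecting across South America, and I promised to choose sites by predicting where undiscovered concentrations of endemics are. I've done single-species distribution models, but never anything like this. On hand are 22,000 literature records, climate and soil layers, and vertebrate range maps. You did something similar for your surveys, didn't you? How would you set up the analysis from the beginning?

I haven't run surveys myself, but I'd model endemism directly, allowing for collecting effort, and sample where predicted endemism is high and effort low. Stacked species models would omit the rare species you want.

- Clean the names and localities, and record method, habitat and author, since taxonomists differ greatly in splitting.
- On 100 km equal-area cells, count restricted species, starting with the smallest quarter of ranges. Measure effort as distinct collecting events, and treat unvisited cells as missing.
- If many species have only one or two localities, as is likely, both that count and 1/area weights will highlight collecting sites. Instead sum 1/(range area + c) over each cell's species. Start at c = 60,000 km², compare values from 0 to 120,000, and keep the smallest that fades isolated specks while sparing well-documented centers. Poor dispersers may need a low value.
- Fit a GAM (negative binomial for counts, Gaussian for the log of the weighted score) using log effort and a few predictors, such as relief, moisture, soil carbon, isolation, past climate stability and small-ranged amphibian richness. Keep the vertebrates only if they improve prediction.
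- Validate by holding out whole regions, and compare against an effort-only model. Repeat without single-locality species.
- Predict at a constant, high effort, flagging environments outside your training data.

If the model can't beat effort alone, stratify by ecoregion and elevation instead. Generalized dissimilarity modeling is a good alternative if you have enough thorough inventories and want distinct faunas.

In season one, put roughly 60% of sites in predicted hotspots, 25% in uncertain areas and 15% in predicted ordinary ones as a test, then refit annually. Standardize extraction, barcode for cryptic species, and include neighboring sites, because showing that a species is restricted requires finding where it stops.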